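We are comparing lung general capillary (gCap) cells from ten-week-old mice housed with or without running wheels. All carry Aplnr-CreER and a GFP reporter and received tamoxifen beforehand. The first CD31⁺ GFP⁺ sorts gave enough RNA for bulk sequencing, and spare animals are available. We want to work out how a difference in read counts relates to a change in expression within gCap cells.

Treat the sort as a gCap-enriched mixture, and decide whether arterial or venous cells could explain your result. The reason follows from how the reads arise.

The driver labels mostly gCap cells, along with subsets in arteries and veins, even large ones. All can pass a CD31⁺ GFP⁺ gate, and lysis pools their RNA. For any gene, the measured level is

M = (1 − f)C + fV,

where C is gCap expression, V is expression in the other labeled cells, and f is their share of the RNA.

About 4% of labeled cells in tissue lie in those vessels, but that does not fix f. Imaging may miss tiny vessels, and sort purity is unmeasured.

For illustration, let f = 0.04 and V = 100C. Then M is about 5C. Doubling f raises M to about 9C without any regulation. When V equals C, however, f cancels. Thus a transcript shared with venules, such as Gpihbp1, cannot establish purity.

If an answer about the enriched lineage is sufficient, use only step 1. If fV could change your conclusion, continue.

1. Gate live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets as the parent.
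2. Exclude CD157⁺ cells to reduce veins and venules.
3. Select Kit-high cells. Both added stains are unvalidated candidates, and Kit may be graded along vessels.
4. Draw boundaries using fluorescence-minus-one controls, and pilot-sort parent, candidate, and rejected fractions.
5. Compare venous Slc6a2, Bst1, and Amigo2, arterial Gja5, and gCap Aplnr and Kit. Tighten until contaminant markers plateau or yield becomes limiting.

Judge success by Slc6a2, Amigo2, and Gja5, because Bst1 encodes the CD157 you sorted against. Rerunning cells through the sorter only confirms the gates. If possible, count residual contaminants by single-cell sequencing. Should separation fail, report gCap-enriched Aplnr-lineage endothelium or select gCap cells computationally from single-cell data.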